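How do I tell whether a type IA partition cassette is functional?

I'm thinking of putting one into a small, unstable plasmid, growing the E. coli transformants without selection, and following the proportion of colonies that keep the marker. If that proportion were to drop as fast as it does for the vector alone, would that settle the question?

The usual clone-and-compare test can make a working cassette look dead. RA3's cassette, flanked by lac operators on mini-RK2 in E. coli, does no better than empty vector, yet adding lacIq takes 20-generation retention from roughly a tenth to around two thirds.

That requirement isn't established for other cassettes, so run your simple comparison first. If you see stabilization, you're done. If you don't, place a symmetric lac operator at each end of the cassette, put lacIq on the backbone, and retest without IPTG against the corresponding empty plasmid.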